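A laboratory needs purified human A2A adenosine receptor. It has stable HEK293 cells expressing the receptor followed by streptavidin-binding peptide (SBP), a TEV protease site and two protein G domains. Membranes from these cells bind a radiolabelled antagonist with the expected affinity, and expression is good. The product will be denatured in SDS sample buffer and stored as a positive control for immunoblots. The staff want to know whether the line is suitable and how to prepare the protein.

The line is suitable as it stands. Tag position becomes a concern when an experiment relies on the receptor responding normally to agonist. On A2A, a C-terminal protein G/SBP cassette can reduce agonist potency for cAMP roughly 20-fold while leaving antagonist affinity intact, probably by hindering Gs coupling. The long tail does not prevent this. Signalling work therefore calls for the cassette on the short N-terminus, where it preserves the response.

Here the product is a denatured blot control. Nothing about its use depends on G protein coupling, so there is no reason to reclone or to run cAMP curves. Purify it in the usual way.

1. Harvest the cells, prepare membranes in cold buffer with protease inhibitors, and measure total protein. Carry untransfected cells through the same procedure.
2. Solubilise the membranes in 0.1–0.5% dodecyl maltoside, using 4 to 8 mg of detergent per milligram of protein. For example, 10 mg of protein in 10 mL of 0.5% detergent gives a ratio of 5:1.
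3. Centrifuge to remove insoluble material, and dilute the supernatant to 0.1–0.2% detergent.
4. Bind the extract to IgG resin and wash, keeping detergent in the buffers.
5. Release the receptor with TEV protease. The protein G domains stay on the resin, while SBP stays on the receptor.
6. Capture the released material on streptavidin resin, wash, and elute with biotin.
7. Add SDS sample buffer and warm gently, since boiling often aggregates membrane proteins. Freeze in aliquots.
8. Blot an aliquot beside the untransfected preparation, using the antibody for which the control is intended.

Look for a receptor signal that is absent from the untransfected lane. The remaining SBP adds a few kilodaltons, and immature receptor from the endoplasmic reticulum may run as a separate band. Record both points with the stock so that users can interpret their blots.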